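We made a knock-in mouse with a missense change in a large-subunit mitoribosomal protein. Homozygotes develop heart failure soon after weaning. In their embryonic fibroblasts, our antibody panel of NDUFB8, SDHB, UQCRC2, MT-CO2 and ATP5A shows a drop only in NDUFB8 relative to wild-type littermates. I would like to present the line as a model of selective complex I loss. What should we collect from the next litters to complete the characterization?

Collect material to test complex IV properly, since the word "selective" currently depends on MT-CO2. That protein can persist at wild-type levels when a mitoribosomal defect has already lowered complex IV activity. Slow turnover might explain this, although the idea is untested.

From mutants and littermates, freeze fibroblast pellets, heart and skeletal muscle. Assay respiratory chain activities in all three, because the tissues may be more impaired than cultured cells. Then probe for COX4 on its own membrane, as it migrates close to NDUFB8. Normalize to total protein, and if COX4 is your usual mitochondrial loading control, retire it for this project.

Activity below your wild-type reference range makes complex IV deficient, even beside a strong MT-CO2 band. A reproducible fall in either subunit means reduced abundance. Claim sparing only for a material in which activity and several subunits are all normal.

This caution rests on sparse observations in human fibroblasts. Comparing both markers with activity in the same animals will show whether it applies to your mice.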